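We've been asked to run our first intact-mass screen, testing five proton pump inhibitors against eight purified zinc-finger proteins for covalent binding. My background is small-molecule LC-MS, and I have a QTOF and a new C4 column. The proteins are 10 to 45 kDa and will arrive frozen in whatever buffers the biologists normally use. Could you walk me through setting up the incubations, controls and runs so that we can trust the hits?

Your main risks are reductants, which remove these disulfide adducts, and acid, which activates the drugs and creates false hits. Pilot one protein with rabeprazole first.

1. Get exact sequences, including tags, and buffer recipes. Exchange into 25 mM HEPES, 150 mM NaCl, pH 7.4, without DTT, TCEP, mercaptoethanol or EDTA. Check each untreated mass.
2. Prepare fresh 10 mM drug stocks in DMSO, protected from light. Incubate 5 µM protein with 50 µM drug for 10 minutes and an hour at room temperature, staggering starts. Free cysteines can strip the adduct, so also try 10 minutes with 0.5 mM N-ethylmaleimide (NEM) added with the drug to cap them. Zinc-bound cysteines largely resist NEM, but sites vary, so check that NEM alone adds about 125 Da per non-coordinating cysteine.
3. Spin desalt into neutral buffer before acidifying, and inject promptly.
4. Include matched DMSO controls and drug added immediately before desalting, which reveals labelling during workup.
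5. Inject about 0.5 µg. For a 2.1 mm column, try 0.3 mL/min, 60 °C and 5 to 80% acetonitrile with 0.1% formic acid over ten minutes. Divert salts to waste and intersperse blanks.
6. Acquire m/z 500 to 3000 with gentle source settings, checking performance with myoglobin. Deconvolute identically and report adduct as a fraction of total protein signal.

Expect shifts near the free drug's mass minus water, although adducts can decompose further. Zinc normally dissociates during the run.

Confirm hits with independent repeats, a concentration series and DTT reversal. If everything is negative, label at pH 5 without NEM as a positive control.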